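A synthetic chemist would naturally assume that linking two stereochemically pure amino esters gives one product. Yet forming a sulfamide link by long heating with base can give a mixture of stereoisomers, probably because base also removes and replaces protons at the stereocentres. Conditions that drive one reaction can drive another.

**Exercise**

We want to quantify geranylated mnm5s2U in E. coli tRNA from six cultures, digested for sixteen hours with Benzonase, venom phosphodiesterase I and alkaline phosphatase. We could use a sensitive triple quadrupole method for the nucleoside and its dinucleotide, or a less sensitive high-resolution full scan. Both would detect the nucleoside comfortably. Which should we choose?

**Solution**

Prolonged treatment of an elaborate molecule can divert some into unplanned forms. Digestion is the counterpart of hot base, and the geranylated residue is what may be diverted. Unlike stereoisomers, the forms here differ in mass, so a fixed ion list can miss one and understate geranylation.

Choose the full scan. These enzymes can release the residue partly as an unidentified product 154 Da heavier, even when little dinucleotide remains and spiked nucleoside is recovered well. In positive mode, extract m/z 440.221, 746.247 and 594.2 ± 0.2 across the whole chromatogram. Confirm the last by isotope pattern, base fragments and absence from an enzyme-only blank. Sum the three using separate response factors, or label the total semiquantitative.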